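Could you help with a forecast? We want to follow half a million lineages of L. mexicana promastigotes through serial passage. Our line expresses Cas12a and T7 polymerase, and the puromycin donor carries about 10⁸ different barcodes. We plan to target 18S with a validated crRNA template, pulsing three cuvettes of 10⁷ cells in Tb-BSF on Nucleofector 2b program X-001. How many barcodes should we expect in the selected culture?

You are asking a procedure meant for obtaining a few clones to supply a great many separate founders. Such procedures can be very inefficient without anyone noticing, because a handful of survivors will eventually fill a flask. Growth restores the cell count, but it only copies whatever diversity got through.

Your founders are the individual integrants. Even with the site cut, Tb-BSF gives about one per 1,400–2,000 cells, so expect 15,000–21,000 barcodes, however complex the donor. The culture will look healthy while holding only about 4% of the lineages you want.

Getting one transfectant per 70–100 cells takes two separate gains. Cas12a cutting provides about 25-fold, which you already have. The Lonza Basic Parasite Nucleofector kit adds roughly 20-fold over Tb-BSF, for reasons that aren't known. You can also load ten times as many cells.

Wash 10⁸ cells once in Tb-BSF and resuspend them in 100 µL of kit reagent. Add 20 µL of water containing 10 µg each of linearized donor and crRNA template, and pulse once on X-001 in the kit's own cuvette. That should give about a million founders. The figure rests on one laboratory's experience, so confirm it by limiting dilution straight away, and carry well over half a million viable transfectants at every passage.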